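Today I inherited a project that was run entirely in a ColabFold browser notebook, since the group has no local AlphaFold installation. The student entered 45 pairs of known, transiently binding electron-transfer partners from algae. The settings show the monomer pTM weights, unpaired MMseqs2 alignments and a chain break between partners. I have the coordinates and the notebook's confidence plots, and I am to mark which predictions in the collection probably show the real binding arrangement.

I should score every model by its interface energy after constrained relaxation. The notebook is a different front end, but the network is still monomer-trained AlphaFold2. Its failures tend to be two nicely folded chains that scarcely meet, which leaves average pLDDT high and interaction energy weak. Interface pLDDT and pTM do better than that average, yet both blur the line between moderately accurate and wrong.

For FastRelax, I need coordinate constraints on backbone and side chains, no ramping, input side chains, -ex1 and -ex2, hydrogen optimisation and His/Asn/Gln flips. Without relaxation, clashes could swamp the score. InterfaceAnalyzer with REF15 will then give the cross-interface energy, and I will mark models at roughly −16 Rosetta units or less as probably correct. A pTM over 0.8 adds support without being required.

Experience with this varies between labs, and redox partners often have small interfaces that could miss that cutoff. I will put solved redox complexes through the same notebook, see whether energy really beats confidence there, and adjust the threshold.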